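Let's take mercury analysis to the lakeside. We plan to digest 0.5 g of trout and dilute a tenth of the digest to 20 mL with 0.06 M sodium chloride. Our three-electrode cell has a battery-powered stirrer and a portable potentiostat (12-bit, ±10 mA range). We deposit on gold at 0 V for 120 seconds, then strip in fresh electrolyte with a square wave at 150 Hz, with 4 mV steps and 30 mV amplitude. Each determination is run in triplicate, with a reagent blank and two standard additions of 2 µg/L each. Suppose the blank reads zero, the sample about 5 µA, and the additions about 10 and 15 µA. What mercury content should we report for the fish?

Taken at face value, each 2 µg/L addition gives 5 µA, so the cell contains 2 µg/L. That is 40 ng in 20 mL, 400 ng in the whole digest, and 0.8 mg/kg in the fish.

However, the instrument reports current in digital steps. Twelve bits across a 20 mA span gives 20 mA divided by 4096, or about 4.9 µA per step. Your readings are therefore zero, one, two and three counts, and their neat linearity could simply reflect rounding. Allowing half a count either way, the sample could be about 2.4 to 7.3 µA and the final addition 12 to 17 µA. Those limits permit roughly 0.3 to 2.4 mg/kg, spanning the common 0.5 and 1 mg/kg limits. Subtracting forward and reverse square-wave currents can add further error. Triplicates may just repeat the same count, since averaging only recovers finer detail when there is suitable noise and many readings.

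The zero blank is similarly weak reassurance, because it could conceal about half the sample signal. Even a mercury-free fish could give one count if background current, or copper from the digest stripping near mercury, tipped the converter over a threshold. Standard additions would not correct that contribution. Stripping in fresh electrolyte reduces dissolved interferences, but a peak one count high has no shape with which to confirm its identity.

You should not report a quantitative mercury content from these readings, including the nominal 0.8 mg/kg. Switch to a range near ±100 µA, giving about 0.05 µA per step, or increase the current amplifier's gain if the range is fixed, checking that charging currents do not saturate it. Longer deposition helps, but is unlikely to be enough alone. Then rerun the blank, sample and additions, with a digested fish reference material to confirm recovery.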